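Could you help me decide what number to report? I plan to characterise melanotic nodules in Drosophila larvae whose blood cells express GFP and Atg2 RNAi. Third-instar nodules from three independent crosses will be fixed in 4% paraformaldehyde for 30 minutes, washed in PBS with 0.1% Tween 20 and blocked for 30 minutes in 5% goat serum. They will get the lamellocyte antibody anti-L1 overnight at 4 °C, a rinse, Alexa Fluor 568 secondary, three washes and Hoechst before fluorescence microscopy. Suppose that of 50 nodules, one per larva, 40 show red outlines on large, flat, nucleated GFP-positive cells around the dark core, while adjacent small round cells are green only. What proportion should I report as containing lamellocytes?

For the count to be too high, the red outlines would have to arise without L1. Melanising tissue can autofluoresce and trap antibody, and a single rinse after the primary could raise background. However, those effects should give diffuse or core-associated signal, or label neighbouring cells too. Here the red follows the edges of large, flat, nucleated GFP-positive cells, while adjacent round blood cells exposed to the same reagents remain green only. An artefact would have to select precisely the cells that already have lamellocyte morphology, which is unlikely.

The error that this internal comparison cannot reveal is a missed cell, since melanin absorbs light and antibody may not reach the core. That could affect only the ten negative nodules, and encapsulating lamellocytes normally occupy the accessible outer layers, so it affects the wording more than the count.

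The proportion to report is 80%: 40 of 50 nodules, one per larva from three independent crosses, contained detectable L1-positive lamellocytes, with a 95% confidence interval of roughly 67 to 89%. The other ten are best described as having no lamellocytes detected.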